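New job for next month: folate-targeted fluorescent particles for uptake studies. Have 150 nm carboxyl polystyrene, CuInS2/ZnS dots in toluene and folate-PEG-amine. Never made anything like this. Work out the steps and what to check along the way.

I'd swell the dots into the beads, then attach the folate-PEG-amine with EDC. Practise the loading first, as it takes the most tuning.

Precipitate 0.5 mg of dots with ethanol and redissolve in 100 µL of chloroform. Add to 10 mg of beads exchanged through ethanol into 1.9 mL of butanol, and mix for an hour or two. Wash with ethanol, then water, spinning at about 20,000 g for 30 minutes. Look for a fluorescent pellet, a dim supernatant and a DLS size near the original. If the beads fuse, reduce the chloroform.

Your dots may collect at the surface and block carboxyls, which titration can miss. Compare loaded and unloaded beads by binding toluidine blue at pH 8, washing, releasing it in 1% SDS and reading the supernatant at 632 nm. If capacity falls sharply, try fewer dots.

Activate 5 mg in 1 mL of 25 mM MES, pH 6, with 1 mg EDC and 2 mg sulfo-NHS for 15 minutes. Wash, then add about 2 µmol of PEG-amine in HEPES, pH 7.5, overnight in the dark. Start with one part folate-PEG to four parts methoxy-PEG-amine, which is worth ordering now, and make a methoxy-only control. After thorough washing, expect a slightly larger size and less negative zeta potential than the loaded beads had. Check for aggregation and dot leakage after a day in medium.

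Test uptake in receptor-positive cells such as KB, using folate-free RPMI because ordinary medium competes. Targeted beads should beat the control, and 1 mM free folate should remove that advantage. If loading stays dim, commercial dyed carboxyl beads take the same coupling.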